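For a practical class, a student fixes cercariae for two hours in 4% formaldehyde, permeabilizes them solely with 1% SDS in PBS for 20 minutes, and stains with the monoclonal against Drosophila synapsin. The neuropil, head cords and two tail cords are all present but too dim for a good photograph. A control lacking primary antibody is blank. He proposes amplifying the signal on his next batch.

**1. When should dim nerves raise suspicion of a digested epitope?**

Suspect it after Proteinase K treatment, which impairs synapsin staining and often abolishes neural tubulin labeling.

**2. Does that explanation fit here?**

It does not. These animals were permeabilized with detergent alone, and the expected anatomy is complete. This is ordinary weak signal.

**3. How should he proceed?**

He should amplify as planned. He can apply peroxidase-conjugated secondary at 1:100 for 2 hours at room temperature, wash for 2 hours, and develop in fluorescein tyramide at 1:50.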